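Isotope exchange is meant to identify which amino acid an enzyme activates. It labels ATP through the reverse reaction, however, so a working enzyme can look dead, probably because it runs almost exclusively forwards. Trapping the forward product can reveal it.

Proliferation screens are meant to find tumour-reactive T cells, but overlook some capable killers, possibly because tumours give too little encouragement to divide. Both assays attach a condition of their own to success. Our users should bear them in mind for requests like this one.

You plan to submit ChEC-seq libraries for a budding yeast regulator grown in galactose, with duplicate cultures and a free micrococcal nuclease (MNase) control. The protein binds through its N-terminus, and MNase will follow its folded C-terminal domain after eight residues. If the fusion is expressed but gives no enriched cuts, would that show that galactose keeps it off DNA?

A blank from a two-stage readout can mean that only the second stage failed. Binding is your first stage, and cutting, like reversal or division, is your second. An eight-residue linker can prevent detectable cleavage, probably when the terminus stands away from DNA. You might mistake a construct's geometry for regulation by sugar.

Before drawing that conclusion, repeat with the linker we recommend for shared cassettes, about 33 residues including 3×FLAG. Shortening need not improve precision or show orientation, so for one-sided cuts try the terminus closer to DNA. Send a 30-second calcium digest for calling sites and orientation, and corroborate late, poor-motif peaks by another method.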